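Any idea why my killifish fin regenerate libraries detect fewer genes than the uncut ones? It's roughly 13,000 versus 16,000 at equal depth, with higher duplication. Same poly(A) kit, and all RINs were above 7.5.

My best bet is that the regenerate libraries have lower complexity because less RNA went in. Regenerates are tiny, and fewer starting molecules, often with extra PCR cycles, give exactly this combination of more duplicates and fewer genes. RIN tells you nothing about that. Plot genes detected against input mass, cycle number and library yield. If inputs were matched by NanoDrop, remeasure by Qubit, since absorbance overestimates dilute samples.

The next possibility is that a few transcripts are taking up more of the reads. Regenerates can express keratins, collagens and other matrix genes very highly, and rRNA or mitochondrial reads have the same effect. Compare the share of reads in the top 50 genes and in rRNA, and make sure equal depth means equal reads assigned to genes. If the gap closes after excluding the dominant genes and downsampling to equal assigned counts, deeper sequencing should help.

Some of the difference may also be real, since uncut fin contains mature cell types that an early regenerate lacks. In that case, the same genes will be missing across replicates and will include differentiation markers, whereas technical dropout is patchier and mostly affects weakly expressed genes.

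The quickest way to separate these is to run dupRadar on duplicate-marked BAMs. High duplication even in weakly expressed genes points to a library bottleneck, while duplication confined to abundant genes is normal. Check also whether the two groups were prepared on different days, since one poor bead cleanup can mimic low input.

If it is a bottleneck, resequencing will mostly buy more duplicates. Remake both groups together from equal input, ideally 200 ng or more, with the same minimal cycle number, pooling regenerates if necessary or using a low-input kit for everything. If you can't remake them, the data are probably still usable for well-expressed genes. Filter low counts, normalize with TMM or DESeq2, keep duplicates unless you have UMIs, and distrust weak genes that appear switched off in regenerates.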